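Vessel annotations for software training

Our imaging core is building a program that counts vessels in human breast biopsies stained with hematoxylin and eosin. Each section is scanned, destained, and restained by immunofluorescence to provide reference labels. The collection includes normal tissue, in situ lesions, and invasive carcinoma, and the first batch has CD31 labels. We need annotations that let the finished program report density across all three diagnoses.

1. Label CD36 and CD31 in separate channels on every section. This matters most, because the majority of normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor. Carcinoma vessels mostly show CD31 alone. Training on CD31 could teach the program to overlook normal capillaries.

2. Include vimentin and controls without primary antibody. Vimentin helps exclude CD31-positive plasma cells, and the controls set background thresholds.

3. Draw intralobular, interlobular, and tumor stroma separately, and select tiles by anatomy. CD36 staining is concentrated inside lobules, which CD31 hotspots may skip.

4. Erase adipocytes by morphology, since they also carry CD36.

5. Validate CD36-only objects on pilot slides. Single-file red cells, a laminin sheath, and continuity with CD31-positive vessels establish an identity that staining alone cannot. Breast macrophages rarely stain for CD36, so expect mostly capillaries.

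6. Give each vessel with either marker one annotation. Include its CD36-positive pericytes so that they do not become extra vessels.

7. Compute reference density as (CD36-only + CD31-only + double-positive vessels) / area. Record the three shares, because phenotype can change while density stays constant.

8. Audit the original labels. For each diagnosis, calculate m = CD36-only vessels / all vessels. CD31 labels inflate the tumor-to-normal ratio by (1 − m in tumor) / (1 − m in normal).

9. Titrate CD31 on lobular capillaries and recount across plausible thresholds. Expression may be low rather than absent, and bright large vessels do not prove that capillaries are detectable. A CD36-only majority in lobules need not mean failed staining.

10. Confirm coverage on our destained material before training. The pattern rests on one laboratory's work, and results elsewhere are mixed. Repeat the validation for any other organ, particularly one rich in CD36-positive macrophages.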